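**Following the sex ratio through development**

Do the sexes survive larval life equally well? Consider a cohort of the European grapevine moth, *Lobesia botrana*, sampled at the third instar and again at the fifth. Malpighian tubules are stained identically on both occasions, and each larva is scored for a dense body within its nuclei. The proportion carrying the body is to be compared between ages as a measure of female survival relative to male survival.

Such a comparison can suggest female mortality when none has occurred. The body, made of W chromosome copies, is distinct in young females of this species, yet becomes minute or undetectable as nuclei reach high ploidy in the fifth instar. In adults it is fragmented. Identical staining therefore does not ensure identical detection.

Score the third instars by their nuclei, alongside independently sexed controls of that age, but sex the fifth instars by their testes or ovaries. An older larva with only a negative slide must remain undetermined.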